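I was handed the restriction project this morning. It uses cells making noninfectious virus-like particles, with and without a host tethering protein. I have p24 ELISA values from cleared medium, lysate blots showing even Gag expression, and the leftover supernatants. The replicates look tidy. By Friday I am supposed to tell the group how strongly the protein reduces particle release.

What am I actually counting? The ELISA sees free capsid too, and that could be most of what remains once particles are tethered. Sixfold in medium might be thirtyfold in particles, however tidy the replicates. My current ratio is probably a floor.

I'll spin equal volumes at 23,000 g for three hours, check that pellet plus supernatant recovers the input, and compare pellet p24 relative to cellular Gag. Experience elsewhere is mixed, so I need pellet/input for both conditions. If those fractions match, I can keep the original ratio.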